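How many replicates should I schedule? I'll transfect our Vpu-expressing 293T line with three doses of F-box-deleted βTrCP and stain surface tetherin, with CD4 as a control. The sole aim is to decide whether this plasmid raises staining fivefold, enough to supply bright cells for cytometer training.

You may get a negative from an interfering construct, and those can affect one substrate while sparing another. This one can inexplicably rescue a control and miss a βTrCP-dependent target, so excluding the ligase would take a knockout of both paralogs.

Your decision, however, concerns only what the plasmid does. If tetherin stays dim, the plasmid is no use for your training samples, whichever ligase is responsible. The discrepancy could occur without making your answer wrong.

Three independent transfections on different days are a sensible start. Include empty vector each time, and adopt the lowest dose that consistently gives fivefold brighter staining. If none does, drop the plasmid.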